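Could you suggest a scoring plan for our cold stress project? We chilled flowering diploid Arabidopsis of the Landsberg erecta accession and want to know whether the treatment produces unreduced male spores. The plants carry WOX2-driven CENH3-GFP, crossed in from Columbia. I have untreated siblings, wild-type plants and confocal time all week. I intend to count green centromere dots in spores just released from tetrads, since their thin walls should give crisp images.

Let the chilled cells develop into late uninucleate microspores before counting. Freshly released spores lack WOX2-driven signal and typically carry one green autofluorescent dot, which passes for a centromere until it vanishes at the mid-uninucleate stage.

Choose enlarged, vacuolate spores whose single nucleus is still decondensed, and count through complete z-stacks. Ten dots, or just under, suggest an unreduced spore.

This timing comes from Columbia, and results elsewhere are mixed. First image successive Landsberg buds, with and without the reporter, at identical settings to confirm when only true signal remains.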